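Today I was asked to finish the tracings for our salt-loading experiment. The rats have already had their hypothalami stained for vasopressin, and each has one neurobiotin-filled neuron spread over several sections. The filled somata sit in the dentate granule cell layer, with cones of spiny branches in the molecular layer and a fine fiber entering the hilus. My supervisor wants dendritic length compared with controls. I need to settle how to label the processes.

Can I take one fiber as the axon and treat the rest as dendrites? I would hesitate with vasopressin magnocellular neurons, whose additional axon-like processes can end up in the dendritic total. But these fills are dentate granule cells, and each has a single axon, the mossy fiber. The ordinary rule holds. I will set aside the hilar fiber and its collaterals, join the spiny branches across sections, and add up their lengths. I will use coded slides and correct for shrinkage the same way in both groups.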